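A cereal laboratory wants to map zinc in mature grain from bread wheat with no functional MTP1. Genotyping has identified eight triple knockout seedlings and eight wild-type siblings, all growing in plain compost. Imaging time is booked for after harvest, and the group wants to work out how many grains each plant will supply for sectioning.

Grain requires fertile flowers, which stem nodes protect by retaining surplus zinc. Without MTP1, even plain compost supplies enough to sterilise anthers and carpels, so expect zero grains. Halving soil zinc still prevents selfed seed, so supply must fall much further. Wash all compost from the seedlings' roots, transplant both genotypes into 1:1 sand and perlite, and give complete feed containing only 0.005 µM ZnSO₄ three times weekly until maturity. Your maps will describe low-zinc grain. Evidence is limited to one cultivar, so check that pollen blackens with iodine before anthesis.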